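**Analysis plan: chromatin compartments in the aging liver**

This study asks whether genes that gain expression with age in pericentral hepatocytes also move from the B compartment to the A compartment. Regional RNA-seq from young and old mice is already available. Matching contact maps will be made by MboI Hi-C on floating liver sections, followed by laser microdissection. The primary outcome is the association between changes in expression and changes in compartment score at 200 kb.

Hi-C records a contact only where the enzyme has cut, and MboI cuts fixed liver poorly in sections thicker than about 10 µm. Normalization cannot recover contacts that were never captured. We will therefore use 8–10 µm sections in both age groups, although thicker ones would be easier to handle.

**Preparation.** Mechanical strength will come from fixing small blocks in 1% paraformaldehyde at 17°C for 4 h, followed by a glycine quench. Vibratome cutting will take place in ice-cold PBS, initially at 0.5 mm/s with 0.75 mm amplitude.

**Reactions.** Sections will pass through lysis buffer with 0.2% Tween-20 on ice for 20 min, 1.2% SDS at 65°C for 1 h, and 1% Triton X-100 at 37°C for 15 min. Overnight MboI digestion and a 2 h biotin fill-in, both at 37°C, will precede an 8 h ligation at 25°C. Staining and dissection will come last.

**Acceptance.** Each batch must show a downward smear after MboI and a sharp high-molecular-weight band after ligation. A micrococcal nuclease ladder will verify fixation only, because that enzyme also works in overly thick tissue. Evidence for the cutoff is limited to one tissue, enzyme and fixation, so we will first run an MboI thickness series on old liver. We expect at least about two thirds of deduplicated pairs to be valid, and roughly 80% of those to be intrachromosomal.

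**Input.** Maps at 200 kb need around 300 diploid equivalents, estimated as DNA mass divided by 6 pg. Allowing two sliced nuclei per equivalent, we will collect no fewer than 600 profiles per animal.

**Comparison.** For accepted libraries, we will compute each chromosome's compartment eigenvector, orient it by gene density, and relate its change with age to the change in expression. Animals will be the replicates. We will draw no conclusions that require whole nuclei.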